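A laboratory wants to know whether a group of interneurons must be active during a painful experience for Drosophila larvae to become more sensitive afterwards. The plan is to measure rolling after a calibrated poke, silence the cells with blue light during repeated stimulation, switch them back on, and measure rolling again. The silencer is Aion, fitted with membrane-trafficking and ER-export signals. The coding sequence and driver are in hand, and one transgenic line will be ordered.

Build this line in a 5×UAS vector such as pUAST-attB, inserted at attP2. The added signals deliver opsin to the surface more efficiently, so less expression suffices, and 20×UAS can impair nociception before any activating light. Both sensitivity measurements would then come from a faulty circuit, and absent sensitisation could be wrongly credited to silencing during training. First confirm that dark-reared, retinal-fed larvae roll like parental and no-retinal controls. Raise expression only if they do and silencing is inadequate. The evidence comes from one circuit, so this check matters.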